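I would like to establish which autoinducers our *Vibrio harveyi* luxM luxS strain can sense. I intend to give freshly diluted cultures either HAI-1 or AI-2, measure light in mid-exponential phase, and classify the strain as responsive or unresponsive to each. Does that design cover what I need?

None of your cultures receives both signals, so you could miss HAI-1 sensing. At that growth stage, one strain with this genotype is about a thousandfold dimmer on HAI-1 than on AI-2, although HAI-1 makes low-AI-2 cultures roughly twice as bright.

Published findings are mixed, so let your own cells decide. Split three independent cultures among vehicle, D-HAI-1, AI-2 and the combination, using 0.25 µM of each signal, and measure light per OD600 at one fixed time. Call the strain HAI-1 responsive if that signal either induces light alone or reliably lifts it above AI-2 alone.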